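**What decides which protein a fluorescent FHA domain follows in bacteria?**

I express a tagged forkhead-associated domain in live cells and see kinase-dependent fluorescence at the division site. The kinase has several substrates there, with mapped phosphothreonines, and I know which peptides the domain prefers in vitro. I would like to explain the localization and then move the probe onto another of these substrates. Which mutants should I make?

**Best answer**

The tempting mutant gives your chosen substrate the preferred motif, particularly at +3. However, that can fail both to capture the probe and, with the reciprocal change, to release it from its present partner. Whole proteins can offer additional binding surfaces, and they differ in how much phosphothreonine they make available. Design your mutants around those two possibilities.

Begin with a threonine-to-alanine substitution at each candidate site, and quantify recruitment. Check morphology in the medium you image in, as defects may appear only in some media. One substitution can erase localization without any other substrate taking over.

Next, put FHA domains with contrasting peptide preferences through that panel. If they converge on one substrate, suspect that its site dominates by abundance, accessibility or slow dephosphorylation. This is a clue rather than proof.

Now exchange residues −2 to +3 between the current and desired partners to learn how much the motif contributes. The result is interpretable only if both remain phosphorylated.

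Then comes the most important part. Run AlphaFold3 with the domain and each entire phosphorylated substrate. Overall confidence may not separate them, so inspect the interfaces and predicted aligned errors for contacts exclusive to the real partner. These can lie well beyond the motif and involve FHA loops outside the familiar pocket.

Using positions from your own models, disrupt the contact on the substrate, on the probe, and on both. A homolog that fails to localize is a useful source of substitute loop residues. You are looking for a loss from each side that deepens in combination, with phosphorylation and probe levels unchanged. Bright aggregates make the result ambiguous.

Finally, try other domains, or graft the motif plus the extra surface, in cells without the original phosphosite. New fluorescence must require the kinase and the new threonine. Recheck with the old site restored if you need it.

The evidence here is narrow and rests on predictions and localization. Neither route has been shown to deliver a switch.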